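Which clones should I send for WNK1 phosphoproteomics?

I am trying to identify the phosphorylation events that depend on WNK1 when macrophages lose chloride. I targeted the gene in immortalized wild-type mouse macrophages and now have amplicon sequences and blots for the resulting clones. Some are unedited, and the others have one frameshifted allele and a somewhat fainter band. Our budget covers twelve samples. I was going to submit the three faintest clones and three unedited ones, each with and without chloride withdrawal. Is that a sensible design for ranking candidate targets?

Best answer: The layout is fine, but hold the submission until you have true nulls. One Wnk1 allele retains enough activity to restrain NLRP3, so your heterozygotes may also keep many target sites phosphorylated.

Your lack of nulls is probably no accident. Complete WNK1 loss worsens chloride and potassium depletion, encouraging NLRP3 activation and, presumably, pyroptosis while clones grow. Another round in those cells is likely to disappoint. I would rebuild the panel this way.

1. Settle whether you want ion transport signaling or inflammasome signaling. Your question sounds like the former.
2. For that, start with immortalized macrophages that have no NLRP3, ASC or caspase-1. This choice matters most. You can remove one yourself, provided you then show that IL-1β release after LPS and nigericin is gone.
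3. Transduce with a Cas9-GFP lentivirus targeting Wnk1 exon 1, collect green cells, and clone them.
4. Examine 30–40 clones, which should supply several nulls at a frequency near 20%. Your chance of getting any is 1 − (1 − p)^n for n clones at frequency p. Let the first batch correct your estimate.
5. Require disrupted alleles and absent protein. WNK1 is big enough to need a gradient gel and a cold overnight transfer.
6. Submit three nulls and three control clones from that same parent, each under both conditions. Check LDH release first so that you are not profiling damaged cells.

If you do want inflammasome signaling, grow up immortalized floxed Wnk1 CreERT2 macrophages, then delete with 48 hours of 4-hydroxytamoxifen, titrated by blot. Harvest promptly with treated controls and skip cloning altogether. Primary homozygous floxed LysM-Cre macrophages would also serve.

The pyroptosis explanation is an inference from sparse evidence, and lines may differ in how well they edit. Genotype the new panel before reserving instrument time.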